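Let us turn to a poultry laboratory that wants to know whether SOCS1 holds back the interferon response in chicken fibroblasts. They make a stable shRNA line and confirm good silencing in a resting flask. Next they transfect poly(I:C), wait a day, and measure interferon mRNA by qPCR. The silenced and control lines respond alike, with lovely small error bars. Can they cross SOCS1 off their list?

They cannot yet, because they checked silencing only at rest. A stimulus can partly or fully restore a silenced transcript within a day, even while its level in controls stays flat. The evidence for this is narrow, so check your own cells. Measure SOCS1 in the harvest RNA from both lines, mock-treated and stimulated. Normalize to a reference gene, then divide knockdown by control within each treatment. If stimulation pushes that fraction toward one, the null is inconclusive. Ask again with a knockout, which does not depend on RNA interference.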